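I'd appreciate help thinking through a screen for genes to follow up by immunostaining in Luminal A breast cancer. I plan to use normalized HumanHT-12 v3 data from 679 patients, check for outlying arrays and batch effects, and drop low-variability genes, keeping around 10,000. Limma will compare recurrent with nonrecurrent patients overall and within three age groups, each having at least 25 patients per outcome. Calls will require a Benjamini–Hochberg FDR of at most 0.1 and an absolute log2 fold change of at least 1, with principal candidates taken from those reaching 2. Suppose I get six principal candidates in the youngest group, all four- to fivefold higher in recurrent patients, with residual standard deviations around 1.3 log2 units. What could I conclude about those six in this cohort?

An FDR of 0.1 could admit marginal genes, so it is worth checking where these six would fall. With 25 patients per outcome and a residual SD of 1.3, the standard error is about 0.37 log2 units. Differences of 2 to 2.3 give t values around 5.4 to 6.3 and p values of roughly two in a million or less. Across 10,000 genes, their adjusted values would be about 0.003 or better. They would comfortably pass 0.05, even allowing for your four comparisons.

The groups might also differ in something besides recurrence. Probe efficiency largely cancels because both use the same platform, whereas processing effects would not cancel if batch tracked outcome. However, a fourfold artefact would need a strong batch effect closely aligned with recurrence, which your planned checks should reveal.

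You could conclude that these six transcripts are strongly associated with recurrence among the youngest Luminal A patients in this cohort and are sound candidates for immunostaining. Selection may have inflated their fold changes somewhat, and calling them age-specific would require an age-by-recurrence interaction test. Staining will show whether the proteins follow the transcripts and which cells express them.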